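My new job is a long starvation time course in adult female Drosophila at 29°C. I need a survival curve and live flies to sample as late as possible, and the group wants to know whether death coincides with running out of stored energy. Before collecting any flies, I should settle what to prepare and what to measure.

The medium matters first. Females of at least one laboratory genotype die sooner at this temperature on the usual phosphate-buffered saline medium than on mineral agar, which sustains them for up to about ten days. Habit could cost me my late samples. Since the medium shifts the time of death, the curve cannot tell me that stores are empty. For that, I need triglyceride and glycogen measurements from dying flies. I will pour mineral agar: 2% agar with the ions, trace metals and acetic acid buffer of the published holidic diet, and nothing else.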